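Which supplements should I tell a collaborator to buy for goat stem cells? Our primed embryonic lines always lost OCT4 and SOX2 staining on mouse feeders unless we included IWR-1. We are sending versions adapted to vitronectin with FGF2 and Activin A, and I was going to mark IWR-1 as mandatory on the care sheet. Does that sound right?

It needs a fresh test, since IWR-1 may have been blocking feeder WNT. Cattle cells need it on feeders, yet can stay OCT4- and SOX2-positive without it for at least four passages in your newer conditions, unless WNT is activated. Reports conflict and goats may differ, so check two lines.

Compare IWR-1, the WNT activator CHIR99021 (start at 3 µM), both and neither, staining after four to five passages. If only CHIR99021 alone removes the markers, call IWR-1 dispensable over that period. If plain medium also fails, keep it mandatory.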